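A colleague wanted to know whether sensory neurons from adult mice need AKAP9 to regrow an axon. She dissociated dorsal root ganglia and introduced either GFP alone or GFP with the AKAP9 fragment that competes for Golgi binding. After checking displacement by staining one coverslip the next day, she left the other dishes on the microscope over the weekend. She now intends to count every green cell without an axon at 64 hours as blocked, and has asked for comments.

That count could mistake death for blocked initiation. In adult rat neurons, this fragment serves for readouts at about 24–36 hours but compromises survival over longer recordings. Her coverslip says nothing about health two days later, and discarding dead cells may leave mostly weak expressers.

She should repeat the movie with CRISPR knockout. This means nucleofecting freshly dissociated cells with membrane GFP and BFP-marked Cas9 carrying a guide against mouse AKAP9, with a non-targeting guide in separate dishes. She should image every 10–20 minutes between 24 and 64 hours and score blind. The result for each mouse is the fraction of viable, initially axonless, marked neurons that start a sustained axon, with deaths reported beside it and compared with controls.

In rat cells, knockout reduces the protein by 48 hours and prevents initiation through 64. Neither that timing nor the fragment's usable window can be assumed for mice, so she should stain for AKAP9 and GM130 at 48 hours and track survival herself. Her early coverslip remains useful evidence of displacement.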